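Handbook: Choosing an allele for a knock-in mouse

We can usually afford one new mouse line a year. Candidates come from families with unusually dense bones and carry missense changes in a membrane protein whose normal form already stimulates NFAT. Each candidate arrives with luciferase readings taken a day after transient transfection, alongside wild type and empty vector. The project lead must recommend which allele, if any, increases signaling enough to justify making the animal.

Do not reject an allele because it matches wild type in the next-day assay. Overexpression can drive both to the assay's ceiling, making an allele with three times the activity look ordinary. Complete these steps before recommending one. The first two matter most.

1. Repeat with lysis about 9 hours after adding the transfection mix. Begin with 100 ng of effector and 100 ng of reporter per well of a 24-well plate. This gives the weaker protein less time to catch up, and even membrane proteins acting through intermediates can produce a signal this soon.
2. If material permits, add a 24-hour dose series, doubling the effector from about 6 ng until the signal levels off. Fix the reporter amount and balance total DNA with a neutral plasmid. A series is needed because one modest reduction may leave the response saturated.
3. Divide each allele's signal by the neutral control from the same harvest, then divide mutant induction by wild-type induction. Keep conditions separate, since pooling with plateau values dilutes a real difference.
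4. Judge alleles where both proteins clearly exceed the control and still respond to extra time or DNA. Harvest later if signals are near baseline. Harvest sooner or use less effector if the curves flatten together.
5. Immunoblot at that same time and dose, because extra protein could otherwise pass for extra potency.
6. Favor an equally abundant allele whose advantage appears early and at low doses, then fades at high doses. Record time and dose beside every ratio, and mark ties at the plateau as unresolved.

The 9-hour starting point has narrow support, and the step that saturates is unknown. Repeat step 4 for each cell line and reporter. Some lines preserve differences at 24 hours, others give no response, and readouts requiring differentiation may be too slow for an early harvest.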